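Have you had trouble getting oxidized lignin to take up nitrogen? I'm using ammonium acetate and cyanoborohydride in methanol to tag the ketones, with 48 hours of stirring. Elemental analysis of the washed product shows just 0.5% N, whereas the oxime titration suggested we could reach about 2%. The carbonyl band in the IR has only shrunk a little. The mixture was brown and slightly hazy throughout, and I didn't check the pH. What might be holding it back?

My best bet is slow imine formation. Ketones in oxidized lignin are mostly conjugated with aromatic rings, and these react poorly with ammonia at room temperature, even though they form oximes. The causes I'd consider, in order, are:

- The ketones need more forcing conditions. Try 50 to 60 °C for two to three days in dry solvent with 3 Å sieves, using 20 to 30 equivalents of ammonium acetate per carbonyl and 3 to 5 of cyanoborohydride in two portions. Your 2% target implies about 1.4 mmol of carbonyl per gram.
- The lignin isn't fully dissolved, as the haze suggests. Dissolve it in DMSO first, then add the methanolic reagents. The brown color is normal.
- The target is too high. Acid groups can bias an oxime titration without a sample blank, and quinones consume hydroxylamine without aminating cleanly. Nitrogen analysis of the washed oxime is a good check.
- The pH is off, though excess ammonium acetate usually buffers well. Aim for 6 to 7 in a water-diluted drop, since low pH favors reduction to the alcohol.

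To tell these apart, run four 50 mg vials: the original recipe, warm, with DMSO, and warm with DMSO. Follow acetovanillone under the original conditions by TLC as well. If it stalls too, the chemistry is limiting, and if it converts, suspect solubility or the target.

Include a control without reductant and analyze the starting lignin, because native nitrogen and ammonium salts could explain part of your 0.5%. Don't rely on the IR, where acids and esters keep absorbing regardless. Keep heating and acidic workup in the hood because of HCN.

If none of that helps, try both reagents at a fifth and at five times your dose. A very large excess can lower nitrogen uptake in natural organic matter, though lignin may not behave the same way. If uptake stays low and you only need a nitrogen tag, use the oxime itself.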